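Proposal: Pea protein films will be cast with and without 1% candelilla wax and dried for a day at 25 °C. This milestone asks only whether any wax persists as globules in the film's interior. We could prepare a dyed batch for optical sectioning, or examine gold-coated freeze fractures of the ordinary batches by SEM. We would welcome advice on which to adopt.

Review: Locating an ingredient from the shape of a broken surface calls for some care, since adjoining materials can look like one. Fracture SEM can overlook wax-rich layers on both faces of such films, probably for that reason. Anyone claiming that the wax is dispersed throughout would need stained sections and an inspection of each face.

That error, though, requires a conclusion that rests on seeing no layers. Your milestone asks only whether some globules remain inside. They stand out in relief, and their presence answers the question however much wax lies elsewhere. A dyed batch would add work without being needed for that answer.

Adopt SEM. Fracture under liquid nitrogen, coat, compare the interiors of the two films as planned, and report whether the wax-containing one holds embedded globules.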